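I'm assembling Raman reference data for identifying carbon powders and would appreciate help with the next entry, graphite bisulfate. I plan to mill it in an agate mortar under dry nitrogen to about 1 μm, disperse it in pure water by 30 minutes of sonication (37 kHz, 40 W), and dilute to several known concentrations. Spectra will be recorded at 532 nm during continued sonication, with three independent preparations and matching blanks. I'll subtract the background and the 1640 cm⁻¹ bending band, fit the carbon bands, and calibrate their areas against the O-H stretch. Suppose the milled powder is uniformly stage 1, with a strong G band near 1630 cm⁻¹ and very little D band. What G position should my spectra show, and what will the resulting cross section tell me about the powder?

The G band reports the state of the carbon sheets at the moment you measure them. It sits near 1630 cm⁻¹ in stage 1 graphite bisulfate because the sheets are heavily oxidised, with roughly one positive charge per 24 carbons, balanced by bisulfate and accompanied by sulfuric acid between the layers. The question is whether that state survives in water.

For an ordinary carbon powder, wetting would barely affect the interior. This compound, however, is stable only in strong acid under oxidising conditions. Water extracts the acid and reduces the charged sheets, so the staging collapses. Even moist air degrades it, and micrometre particles sonicated for 30 minutes in a vast excess of water should react extensively. Milling under nitrogen protects it only until that step. Your preparations could agree closely and give a linear calibration because they all contain the same decomposition product.

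The water bend near 1640 cm⁻¹ adds a smaller risk. It overlaps the band you hope to see, so imperfect subtraction could leave a feature resembling surviving stage 1 material. A strong band near 1580 cm⁻¹ and a fall in pH relative to the blank would instead point to deintercalation.

I would expect G at roughly 1580 to 1590 cm⁻¹, possibly with a shoulder around 1600 to 1620 cm⁻¹ from residual intercalation or the defect-related D′ band, and probably more D intensity. The cross section will be an effective value for water-washed, largely deintercalated graphite at that particle size, and will not characterise your original powder. Its concentration basis will also be wrong if the weighed mass includes acid that has since dissolved. For the bisulfate entry, record the powder sealed under dry nitrogen, or under concentrated sulfuric acid, at low laser power, checking that G stays near 1630 cm⁻¹. Any cross section will need a compatible intensity standard in place of water.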